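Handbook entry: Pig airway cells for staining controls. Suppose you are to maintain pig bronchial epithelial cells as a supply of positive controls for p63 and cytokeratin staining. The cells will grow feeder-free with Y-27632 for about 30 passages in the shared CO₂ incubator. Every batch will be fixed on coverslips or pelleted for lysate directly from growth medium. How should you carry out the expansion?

Long expansion of these cells at ambient oxygen becomes a concern when they must later sustain air-liquid interface cultures or organoids. By about passage 30, such cultures can fall apart even though growth and markers stayed normal. Here every batch is harvested straight from growth medium, and only yield and epithelial markers matter, so the usual procedure applies.

1. Coat the vessels with collagen I at 10 µg/cm². This gives the cells a workable surface for attachment without feeders.

2. Prepare cFAD from 75:25 DMEM:F12, 10% fetal bovine serum and the cFAD supplements, and add 10 µM Y-27632. This medium supports extended growth of the epithelial cells.

3. Incubate at 37 °C in 5% CO₂ at ambient oxygen. Lowering oxygen barely changes the growth rate, so it would do little for your supply.

4. Feed every two to three days with medium containing the inhibitor, and split before the cells become overcrowded. Consistent handling helps keep control batches comparable.

5. Record the donor, passage and cell count at each split, and freeze several early vials. The records reveal any slowing, and the vials let you restart after contamination.

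6. Harvest at a similar density each time. Rinse away the medium, then fix the coverslips or collect the pellets. Rinsing limits the serum protein carried into the samples.

7. Stain a sample of each batch for p63 and cytokeratin, alongside a control without primary antibody. This checks the very property for which the cells are being supplied.

8. Label each batch with its passage and growth conditions. Users can then trace an unexpected staining result to its source.

If counts are adequate and the markers stain as expected, release the batch and continue growing the cells in the shared incubator.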